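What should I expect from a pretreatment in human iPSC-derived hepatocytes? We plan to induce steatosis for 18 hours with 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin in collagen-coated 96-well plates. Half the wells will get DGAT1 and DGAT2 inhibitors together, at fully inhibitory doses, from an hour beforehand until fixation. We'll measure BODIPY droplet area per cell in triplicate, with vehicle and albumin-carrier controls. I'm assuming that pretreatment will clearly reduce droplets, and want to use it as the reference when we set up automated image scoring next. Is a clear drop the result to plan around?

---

Droplet growth under this treatment should depend mainly on esterifying the supplied fatty acids into triglyceride. Either DGAT enzyme can partly cover for the other, but both are blocked before loading and throughout it, which closes that escape. Cholesteryl esters and older droplets will still stain with BODIPY. With no added cholesterol load described, they should set a floor without erasing the difference.

The next issue is what the cells do with palmitate they cannot store. More can enter saturated membrane lipids and ceramides, adding to the ER stress from thapsigargin. Injured cells may round up, appear brighter or detach, distorting area per cell. However, the palmitate dose is moderate, it is albumin-bound, and exposure lasts only 18 hours. Some extra death is plausible, but the survivors would still be unable to make much triglyceride, so a reversed result is unlikely.

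Thapsigargin can also reduce lipoprotein export and so retain lipid in the cells. That applies to both arms and should mostly enlarge droplets where triglyceride synthesis continues.

A clear drop is therefore very likely and is the result to plan around, with droplet area perhaps near or below the albumin control. The pretreatment can go ahead as the scoring reference, and the nuclear counts already needed for normalisation will show any substantial cell loss.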